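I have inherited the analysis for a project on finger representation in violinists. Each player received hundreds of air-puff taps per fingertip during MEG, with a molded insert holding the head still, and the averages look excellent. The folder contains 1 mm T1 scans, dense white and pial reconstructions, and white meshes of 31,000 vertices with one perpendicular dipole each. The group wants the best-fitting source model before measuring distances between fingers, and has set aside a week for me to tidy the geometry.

What catches my eye is that the pial surfaces are sitting unused. Every direction comes from the white boundary alone. I could spend the week recovering dense normals or smoothing them across patches, and the dipoles would tilt around 10°. That falls short of the 15° or so that clean MEG can detect. Joining each white vertex to its pial counterpart tilts them nearer 25°, so that is where I expect better evidence.

I need the indices of the retained white vertices, so I can select the same pial ones and reuse the faces. Reducing the pial mesh on its own would scramble the partners. Sources stay at the white positions w and point along the link vector (p − w)/‖p − w‖, where p is the pial position. Then I rebuild the lead fields and invert each player's data both ways, counting free energy gains and losses larger than 3 separately.

Support for this is slim and concerns visual and motor responses, so touch needs that check. I will also compare peaks, since shifts of around a centimeter could swamp the spacing between fingers.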